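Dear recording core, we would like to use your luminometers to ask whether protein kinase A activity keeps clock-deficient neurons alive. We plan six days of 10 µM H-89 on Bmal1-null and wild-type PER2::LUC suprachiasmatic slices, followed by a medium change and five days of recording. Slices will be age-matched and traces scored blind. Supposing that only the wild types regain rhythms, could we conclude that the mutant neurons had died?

Thank you for the outline. You would be using the absence of an activity as evidence that its machinery is destroyed. Living systems can stay idle after an inhibitor is withdrawn, and prompt recovery in a robust control doesn't tell you what a defective system needs to get going.

Your mutants depend on cell coupling for their rhythms, while your controls also have working cellular clocks. The contrast you describe is expected even with living mutant slices, so it would lead you to claim a survival role that you haven't shown.

Following days of H-89, Bmal1-null slices typically stay arrhythmic through one medium change and resume after the next, despite the drug's reversibility. Leftover drug or a need for another stimulus from fresh medium might explain this, but neither is established.

We suggest keeping your five days, then transferring every insert into another 1.2 mL of warm, drug-free medium with 0.1 mM luciferin and recording for at least a week more. Include vehicle slices, and a mutant group moved into fresh drug each time to test handling alone. Save viability tests for slices that still lack repeated peaks at the end of that week.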